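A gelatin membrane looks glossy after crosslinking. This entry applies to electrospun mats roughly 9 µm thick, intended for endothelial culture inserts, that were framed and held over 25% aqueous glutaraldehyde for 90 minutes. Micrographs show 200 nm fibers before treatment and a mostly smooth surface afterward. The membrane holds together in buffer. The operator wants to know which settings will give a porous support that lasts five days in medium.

The likely cause is water vapor, which swells and fuses bare gelatin fibers. Frames cannot prevent this. Do not dilute the glutaraldehyde, because gelatin treated over 15% or less is unlikely to outlast a day in buffer.

Remake the membrane on a sacrificial backing. Electrospin about 175 µm of polyvinylpyrrolidone (PVP, 1.3 MDa) from a 10% w/v solution in ethanol, deposit the gelatin directly onto it, and keep the stack desiccated. Repeat your 90-minute exposure on the intact stack, using a closed chamber in a fume hood.

Expect the underside to become a film. The PVP appears to absorb moisture as it collapses, yet leaves the gelatin fibrous. Clamp the brittle stack into the insert, gelatin on the seeding side, before any contact with water or ethanol. Soak away the PVP, quench for four hours in 2 M glycine, rinse twice in buffered saline, and transfer to medium.

The size of the benefit is unknown, so compare about 100 fiber diameters before and after treatment, with and without backing. If fusion persists, a drier or thicker backing is reasonable but untested.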